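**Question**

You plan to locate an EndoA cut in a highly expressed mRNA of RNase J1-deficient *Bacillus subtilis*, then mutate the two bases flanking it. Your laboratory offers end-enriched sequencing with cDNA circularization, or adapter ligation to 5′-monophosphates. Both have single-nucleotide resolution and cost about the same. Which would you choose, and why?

**Model answer**

One option demands a specific chemical group on its target, and methods of that sort treat other forms as absent. A galactosidase used in sugar sequencing, for example, overlooks terminal galactose when it is joined to another galactose.

EndoA leaves a 5′-hydroxyl, which cannot take the adapter. Ligation would miss the real end, and choosing a nearby peak would mean mutating the wrong bases.

Such a peak is likely, because in this strain an unidentified activity removes two nucleotides and exposes a monophosphate. Signal appears at +3 instead of +1, sometimes with further steps. I would choose circularization, which also records the untrimmed end. I would take the most upstream end of the cluster, confirm that it requires EndoA, and mutate the bases on either side of that cut.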